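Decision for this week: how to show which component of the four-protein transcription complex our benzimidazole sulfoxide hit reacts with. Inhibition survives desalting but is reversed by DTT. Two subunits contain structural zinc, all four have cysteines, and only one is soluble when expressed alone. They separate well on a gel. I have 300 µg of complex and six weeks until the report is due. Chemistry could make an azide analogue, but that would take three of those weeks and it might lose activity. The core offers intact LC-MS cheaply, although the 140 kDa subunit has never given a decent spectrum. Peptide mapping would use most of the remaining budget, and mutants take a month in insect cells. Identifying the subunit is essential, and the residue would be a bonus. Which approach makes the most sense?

I'd use gel-based competition with a fluorescent maleimide, which covers all four subunits without new synthesis. Your DTT result suggests a disulfide, so remove reductants first.

1. This week, treat 2 µg portions with DMSO or a compound titration for 2 and 30 minutes. Desalt, label with 10 µM dye for five minutes, and look for the band losing fluorescence relative to Coomassie. Also label in SDS to reveal zinc-bound cysteines. Favour the early result, since free thiols can strip the adduct or move it between subunits.
2. In parallel, send about 30 µg for nonreducing intact LC-MS. A mass shift distinguishes an adduct from oxidation on the smaller three. Include five-minute treatments with 1 mM N-ethylmaleimide, alone and together with compound. It caps free thiols while largely sparing zinc-bound ones, so it should hold the adduct in place if your hit reacts at zinc, as rabeprazole can.
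3. Save nonreducing peptide mapping for confirming the 140 kDa subunit or finding the residue.

One blocked cysteine may be invisible among many, so if both readouts are ambiguous after week one, commission the azide and label briefly, with and without N-ethylmaleimide. Skip mutants on this deadline.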